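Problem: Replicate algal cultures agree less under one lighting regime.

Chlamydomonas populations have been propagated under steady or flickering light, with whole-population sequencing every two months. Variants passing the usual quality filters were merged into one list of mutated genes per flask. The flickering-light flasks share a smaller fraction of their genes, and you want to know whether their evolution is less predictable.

Calling these flasks less predictable could mistake fleeting variants for lasting divergence. Mutations seen once in one flask dilute Jaccard similarity, which is shared genes divided by genes in either list. Neither frequency thresholds nor chance corrections remove this effect.

Count detections per mutation in each flask, then rebuild the gene lists from mutations found on at least two dates. Report the gap between regimes both ways, using the rebuilt lists for claims about lasting change. If the gap fades and flickering-light flasks lose more genes, single detections probably explain it. Sparse sampling can also cost you real adaptations.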